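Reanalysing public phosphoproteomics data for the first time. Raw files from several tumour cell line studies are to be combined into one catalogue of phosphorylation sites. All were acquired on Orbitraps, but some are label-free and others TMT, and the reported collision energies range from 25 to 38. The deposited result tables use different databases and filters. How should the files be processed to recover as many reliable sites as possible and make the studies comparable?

Search everything again from the raw files with one pipeline and one database, using settings suited to each study. I would use FragPipe.

1. Record each study's enzyme, alkylation, label, collision energy, MS2 analyser and sample layout.
2. Use one human UniProt release with contaminants and decoys. Allow two missed cleavages, methionine oxidation, protein N-terminal acetylation and up to three phosphates on STY.
3. Search label-free, TMT and TMTpro data separately. Start with 20 ppm tolerances, or about 0.6 Da for ion trap fragments.
4. For high-resolution HCD at around NCE 35 or above, most pSer and pThr phosphates fall off, so replace variable phosphorylation with labile STY offsets (0, 79.96633, 159.93266, 239.89899) and a fragment remainder of -18.01056. Keeping both tends to cost matches, though only slightly with TMT. Compare standard, labile and combined searches on a few files per study, especially at lower energies. Choose by confidently localised sites.
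5. Rescore with Percolator and control peptide FDR at 1% across the whole collection, because merging separately filtered lists accumulates false hits.
6. Localise with PTMProphet, in lability mode for labile searches. A probability of 0.75 is customary, but use 0.95 for the core catalogue and estimate false localisation with decoy alanine sites.
7. Index sites by accession and position, keeping the best probability, supporting studies and any ambiguous mapping.

Normalise and calculate fold changes within studies, then compare those, since TMT and label-free intensities are not interchangeable. Shared cell lines make useful checks. A site missing from one study may simply have gone unsampled.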